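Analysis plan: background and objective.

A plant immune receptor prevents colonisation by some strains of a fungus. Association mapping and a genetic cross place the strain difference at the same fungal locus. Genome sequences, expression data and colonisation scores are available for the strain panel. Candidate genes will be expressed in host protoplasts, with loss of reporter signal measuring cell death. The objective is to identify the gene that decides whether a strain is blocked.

The first screen will test both recognition and suppression. Mapping detects only variation, so the locus may encode a suppressor of a trigger, or recognised effector, that all strains share. Candidate-plus-receptor wells would then contain no response to suppress.

We will check the trigger's location, sequence and expression, then clone it and both alleles of every candidate differing in protein or expression. If the trigger is unknown, negative pairwise results will exclude nothing.

Once receptor plus trigger reliably kills, each preparation will receive receptor alone (B), receptor plus trigger (D), receptor plus each allele, and receptor plus trigger plus each allele (S). Trigger dose will stay fixed, neutral DNA will replace omitted components, and matching receptor-free wells will reveal toxicity or reporter effects.

We will calculate rescue within preparations as (S − D)/(B − D). A suppressor call requires rescue, even partial, by only the colonising allele, with neither allele shifting the baseline. Receptor-dependent death from only the blocked strain's allele will indicate ordinary recognition. Either call must predict panel phenotypes, with other variants reported as untested.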